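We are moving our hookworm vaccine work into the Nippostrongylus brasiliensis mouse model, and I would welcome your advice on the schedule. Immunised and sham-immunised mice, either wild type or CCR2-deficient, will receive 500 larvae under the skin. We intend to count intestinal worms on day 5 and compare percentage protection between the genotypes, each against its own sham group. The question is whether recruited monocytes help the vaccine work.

Allow for losing the sham knockouts, which would leave one percentage without a denominator. With H. polygyrus, unvaccinated CCR2-deficient mice can bleed fatally as larvae leave the gut wall on days 7–9, whereas vaccinated ones survive. That evidence is thin and may not carry over, but your parasite also causes bleeding, in the lungs around days 1–3.

Start with a few sham knockouts under agreed humane endpoints. Check breathing, weight, colour and posture closely through day 5, and examine the lungs and gut of casualties.

If they cannot tolerate the challenge, sample them with matched comparators before signs begin, measuring lung larvae and monocytes. That will not tell you about later clearance. Alternatively, pilot a lower dose for every group.

For day 5, make immunised knockout versus immunised wild-type burden your principal comparison, with a confidence interval. Use 1 − (immunised mean / sham wild-type mean) for protection, and say whose controls you used. Report survival with the counts, record a vanished group as missing, and test the interaction only if all four remain largely intact.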